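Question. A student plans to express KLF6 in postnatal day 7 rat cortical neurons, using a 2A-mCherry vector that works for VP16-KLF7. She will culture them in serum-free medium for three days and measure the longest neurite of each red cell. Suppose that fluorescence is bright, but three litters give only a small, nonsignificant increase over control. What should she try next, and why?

Model answer. Her test uses an altered gene in a format validated for a different family member. Alterations that make expression visible sometimes impair function, and relatives need not respond alike. More replicates would only measure an impaired construct more precisely.

Bright mCherry shows that translation occurs, but says little about KLF6 activity. She therefore risks abandoning an active gene. Although VP16-KLF7 tolerates this format, KLF6-2A-mCherry can lose most of its effect on neurite length. The cause has not been identified.

She should repeat the assay with untagged, wildtype KLF6, including its stop codon, in a CMV vector. Transfected cells should be marked by a second plasmid encoding EGFP, at one part to four parts KLF6 or matched EBFP control, with equal total DNA. After confirming co-expression by staining, she should trace at least 200 green neurons per condition and compare culture means from three or more litters.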